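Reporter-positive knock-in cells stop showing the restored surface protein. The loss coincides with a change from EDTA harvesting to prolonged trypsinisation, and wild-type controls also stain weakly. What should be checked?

Check the harvest first, because trypsin is most likely cleaving the protein or its antibody epitope. Weak wild-type staining points to the assay, and an intracellular reporter would be unaffected.

1. Split wild-type and knock-in cultures between the original EDTA harvest (typically 2 to 5 mM in calcium-free PBS for 5 to 10 minutes) and the current trypsinisation. Stain them together with the same antibody and a viability dye, including uncorrected cells as the negative. Recovery with EDTA in both lines settles it.
2. If both stay weak, check the antibody lot, dilution, fluorophore, any fixation change and the cytometer settings. Capture beads will test the conjugate and detector, while staining cells still attached bypasses harvesting altogether.
3. Only if wild-type staining recovers and the knock-in stays negative should you investigate the edited cells. Compare an early frozen vial, recheck the insert, and use a western blot or permeabilised staining to separate lost expression from failed trafficking.

The simplest fix is to return to EDTA. If the cells won't lift, try brief Accutase or TrypLE, validating it on wild-type cells because both can still damage epitopes. If trypsin is unavoidable, keep it to two or three minutes, quench promptly and allow several hours for the protein to return. Harvesting at about 70% confluence makes gentle detachment much easier.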